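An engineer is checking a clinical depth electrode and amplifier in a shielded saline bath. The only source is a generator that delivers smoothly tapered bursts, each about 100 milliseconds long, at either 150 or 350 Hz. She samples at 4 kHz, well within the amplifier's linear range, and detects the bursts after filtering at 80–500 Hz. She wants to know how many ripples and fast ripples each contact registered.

Model a burst as a sinusoid of frequency f₀ multiplied by a Gaussian envelope with standard deviation σ seconds. Its amplitude spectrum is then a Gaussian centered on f₀, with standard deviation 1/(2πσ) Hz. Filtering multiplies that spectrum by the filter's response.

Two cases follow. If f₀ lies just below the passband, the filter removes the center but keeps the upper tail, which can trigger detection and appear to peak in band. This happens with brief gamma bursts in brain recordings. There, one must measure peaks on the unfiltered signal, search below 80 Hz and count the slower events separately. If the spectrum lies within the flat passband, however, multiplication leaves its peak in place.

The bath contains only 150 and 350 Hz bursts. Taking σ as roughly 0.02 seconds gives a spectral spread of about 8 Hz, so both lie far from either edge, and no slower source exists to leak through.

The engineer can therefore take each spectral peak directly from the filtered trace. She should label peaks below 250 Hz as ripples and the rest as fast ripples, then total them by contact.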